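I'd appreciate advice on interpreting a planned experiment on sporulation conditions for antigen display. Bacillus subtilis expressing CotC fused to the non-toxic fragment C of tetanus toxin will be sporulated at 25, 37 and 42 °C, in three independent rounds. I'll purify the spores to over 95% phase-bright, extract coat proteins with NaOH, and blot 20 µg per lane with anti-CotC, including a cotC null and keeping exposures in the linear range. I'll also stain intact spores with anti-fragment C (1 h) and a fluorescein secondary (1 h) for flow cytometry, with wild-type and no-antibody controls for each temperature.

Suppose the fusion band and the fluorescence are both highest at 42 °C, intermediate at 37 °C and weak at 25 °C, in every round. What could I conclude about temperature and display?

Your two assays look at the fusion in different ways, which makes their agreement useful. The blot measures its share of the alkali-extractable coat protein, while cytometry measures how much fragment C an antibody can reach on each intact spore.

The main alternative is that sporulation temperature changes coat structure and cross-linking, leaving plenty of fusion in the 25 °C spores that you cannot detect. For that to explain your result, the protein would have to be both poorly extracted and hidden from antibody, in the same graded order across all three temperatures. A tighter coat could contribute to both, but NaOH extraction and surface staining face quite different barriers, so a real difference in incorporation is the simpler explanation. Buried antigen would also not count as successful surface display, so this possibility limits claims about total content much more than your practical conclusion.

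Temperature can also change spore autofluorescence and nonspecific antibody binding, but these would have to rise about as much as your signal, and your wild-type and no-antibody controls at each temperature would reveal that. They also could not produce a stronger band at the fusion's molecular weight. Your high spore purity makes differing amounts of vegetative material an unlikely explanation as well.

You could conclude that, for this CotC fusion, sporulation at 42 °C gives the best display of the three conditions, with more extractable fusion and more accessible antigen per spore, followed by 37 °C and then 25 °C. Report background-corrected median fluorescence and the fraction of positive spores. The data would not tell you whether synthesis, stability or assembly is responsible, or whether other carriers behave alike. I would choose 42 °C for this construct, checking spore yield if your aim is the most antigen per culture.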